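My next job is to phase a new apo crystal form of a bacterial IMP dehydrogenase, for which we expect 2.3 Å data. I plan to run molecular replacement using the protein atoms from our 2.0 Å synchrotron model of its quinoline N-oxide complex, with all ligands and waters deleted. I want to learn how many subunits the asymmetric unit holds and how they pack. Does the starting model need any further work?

That ligand gives me a moment's pause. A quinoline N-oxide can show up in a synchrotron structure with its oxygen on a ring carbon, and a model built from the supplied connectivity is then the wrong isomer. If I were depositing that complex or interpreting the oxygen's contacts, I would go back and place the atom from omit density.

But my search model will contain only protein. Whichever isomer is in the old file gets deleted before the search, so it contributes nothing to the rotation function, the translation function or the starting phases. Reopening the ligand assignment could not change my subunit count or packing.

The usual preparation is therefore enough. I'll extract one chain, trim poorly ordered loops, and estimate the likely copy number from the cell volume and solvent content. After the search I'll check the scores, look for clashes, and see whether symmetry generates sensible tetramers before refining. I'm going ahead with the stripped model as planned.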